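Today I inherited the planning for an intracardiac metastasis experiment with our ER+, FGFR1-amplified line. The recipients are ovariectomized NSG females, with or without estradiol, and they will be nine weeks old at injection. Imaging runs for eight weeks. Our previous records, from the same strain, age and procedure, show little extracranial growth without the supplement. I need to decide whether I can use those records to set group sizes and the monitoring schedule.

The question is whether the records describe the hosts I will actually use. They could mislead me if I were moving into mice older than a year, where ER+ cells can produce extensive body and brain metastases without supplementation, ovaries or no ovaries. But these animals will be nine weeks old at injection and about four months old at the end, just like their predecessors. Our existing rates are the right ones.

I will size the comparison from those rates and our usual losses, with no extra allowance for deaths from old age. I expect the estradiol arm to carry most of the burden and reach endpoints first, while the unsupplemented arm should have little disease outside the head. Some brain lesions can still develop in young mice without estradiol, so both arms will get our normal head and body scans and blinded histology.

The standard welfare checks and humane endpoints can stay as written. I will book the imager for eight weeks and place the order.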